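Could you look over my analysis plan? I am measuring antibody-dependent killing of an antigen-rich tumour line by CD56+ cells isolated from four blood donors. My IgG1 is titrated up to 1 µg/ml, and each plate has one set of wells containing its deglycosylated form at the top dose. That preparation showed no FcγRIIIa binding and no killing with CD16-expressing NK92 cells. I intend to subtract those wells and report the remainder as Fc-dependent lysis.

Your control was validated on a cell line, but your effectors are primary cells, which can be far more sensitive. With them, deglycosylated antibody may behave like the parent shifted roughly 200-fold rightward, reaching about 40% of its lysis at 1 µg/ml. Subtracting that would remove real killing and turn low doses negative. Titrate both antibodies tenfold from 0.0001 to 1,000 ng/ml within each donor, and subtract lysis by effectors without antibody. Those rough sizes rest on one antibody, so call your control silent only where it matches that baseline.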